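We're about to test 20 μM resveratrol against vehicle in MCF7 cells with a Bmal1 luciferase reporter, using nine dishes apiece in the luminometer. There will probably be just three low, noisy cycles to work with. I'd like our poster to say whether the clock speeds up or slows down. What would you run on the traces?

I'd test every dish for rhythmicity, then measure its period five ways: by damped cosine, and by the average spacing of peaks, of troughs, of rising mean-crossings and of falling mean-crossings. Compare resveratrol with vehicle for each, using Bonferroni-corrected permutation tests, and show all five results.

Any one alone could give you a headline that another contradicts. Nobiletin at 50 μM produces that reversal in these cells, so look for it with your compound. If significant effects disagree in sign, or either group isn't reliably cycling, put "period effect unresolved" on the poster.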